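How many things does one alteration break? Mutating a bacterial small RNA can disrupt pairing at two sites on its messenger. A compensating change at just one then fails to restore repression, and a real interaction is dismissed.

In immune cells, depleting Sec22b to block delivery from the endoplasmic reticulum can also remove endosomes carrying the enzyme IRAP, possibly by misrouting. IRAP supports antigen presentation too, so the blocked route may receive undue credit.

Both experiments count one loss where there may be two.

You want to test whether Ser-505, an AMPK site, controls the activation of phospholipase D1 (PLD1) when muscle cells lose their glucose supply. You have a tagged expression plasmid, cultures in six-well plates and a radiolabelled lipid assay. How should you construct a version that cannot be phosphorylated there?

You too need a selective loss, and any additional damage will be confused with it.

| Alteration | Intended loss | Possible extra loss |
|---|---|---|
| RNA mutation | One pairing | Second pairing |
| Sec22b depletion | Delivery | IRAP endosomes |
| Serine replacement | Phosphorylation | Catalysis |

As with Sec22b, the error would inflate the target's importance, since a dead lipase cannot be activated.

Choose glutamine. On limited evidence, S505Q retains basal activity, while the customary alanine reportedly destroys it for unknown reasons. Verify wild-type resting activity at matched expression, subtracting the empty-vector value from both. At untested sites, build both replacements and select by resting activity before viewing stimulated results.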